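What else is getting counted? I keep asking that of today's reading. In outdoor grass pots, soil fungi classed as plant pathogens are added up as a threat to the grass. But the class covers parasites of any plant, and the fungus driving a difference may well be living on moss.

Then there's rehydration, scored as drink minus urine. Water that leaves in stool counts as kept, which favours concentrated, poorly absorbed milk drinks. The biology is unrelated, but both categories are wider than the question, and the surplus passes for an effect.

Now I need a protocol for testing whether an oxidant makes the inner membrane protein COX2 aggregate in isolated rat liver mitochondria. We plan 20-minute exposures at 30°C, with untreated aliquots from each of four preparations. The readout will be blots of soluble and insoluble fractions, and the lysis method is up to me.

"Insoluble" is my wide category, and resistant aggregate is the part I want. My stray fungus, or stool water, would be COX2 that sinks but disperses easily. If oxidation makes membranes harder to dissolve, I'd overcall aggregation, and untreated aliquots wouldn't reveal it.

I can only suspect that in liver. In cells depleted of the protease LONP1, though, mildly extracted COX2 pellets and is largely released by sonication, unlike aggregated matrix proteins. It probably comes from leftover membrane or loose aggregates.

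I can't break a band down afterwards like a species table, so I'll divide the sample. I'll extract at 1 mg/mL in 1.5% dodecyl maltoside for 30 minutes on ice, sonicate half with eight 5-second pulses, keeping it cold, and spin both at 20,000 × g for 15 minutes. A known aggregate should stay down while SOD2 and VDAC dissolve. I'll claim aggregation only if the oxidant's extra pellet signal outlasts sonication.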